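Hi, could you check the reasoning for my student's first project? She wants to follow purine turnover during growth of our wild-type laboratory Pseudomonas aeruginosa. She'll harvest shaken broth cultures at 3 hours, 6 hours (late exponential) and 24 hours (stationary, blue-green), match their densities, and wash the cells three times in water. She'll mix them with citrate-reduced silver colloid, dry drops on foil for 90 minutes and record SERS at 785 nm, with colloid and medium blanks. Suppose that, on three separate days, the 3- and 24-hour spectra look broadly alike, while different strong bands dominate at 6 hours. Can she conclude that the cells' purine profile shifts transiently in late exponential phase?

SERS of washed bacteria at 785 nm is usually dominated by released purines, so her reading is a natural one. Three separate days make a drying accident unlikely, matched densities deal with cell loading, and the blanks cover citrate and broth. But none of those identifies the 6-hour bands, and I need to consider what else these cells release.

The blue-green colour means pyocyanin. It absorbs into the near infrared and gives strong SERS on silver at submicromolar concentrations, so a little could overwhelm the purines. At first the timing seems to exclude it, because the 24-hour culture contains the most and yet resembles the 3-hour one. However, that pigment is mostly in the medium. If each wash leaves a few percent behind, three washes reduce tens of micromolar to about a nanomolar. The culture's colour therefore tells me little about what is in the drop.

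What could be made after washing? The cells are alive and stay wet for much of the 90 minutes. A producing culture accumulates tens of micromolar over several hours, or several micromolar per hour. Even a tenth of that rate in water could give a detectable amount, which evaporation would then concentrate. Silver and starvation may slow the cells, but I cannot assume they stop them immediately.

That could reproduce her time course. At 3 hours, quorum sensing has barely induced phenazine synthesis. At 6 hours, the cells are induced and metabolically vigorous. By 24 hours, they may make little new pigment, and the old pigment has been washed away. I am guessing at those relative rates, but the pattern would be reproducible, absent from both blanks, and possible with no change in purines at all.

So she cannot yet conclude that the purine profile shifts, because there is a substantial risk that pyocyanin is masking it at 6 hours. I would have her compare those bands with pyocyanin and purine standards on the same colloid, then repeat the time course with a phenazine-null mutant, claiming a shift only if purine-assigned changes persist.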